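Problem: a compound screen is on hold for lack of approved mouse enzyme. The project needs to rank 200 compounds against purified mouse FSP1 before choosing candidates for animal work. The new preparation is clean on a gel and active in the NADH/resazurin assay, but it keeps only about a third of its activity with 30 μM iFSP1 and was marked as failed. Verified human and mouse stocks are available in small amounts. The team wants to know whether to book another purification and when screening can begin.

Likely cause: the acceptance rule is wrong. A third of control activity is about what genuine mouse FSP1 should show. The human specificity of iFSP1 describes cells, and in this biochemical assay the margin is only some 40-fold, with IC50 values of approximately 0.33 μM and 13 μM. A replacement batch would probably fail in the same way.

Remedy: postpone the purification and requalify the existing protein.

1. Lock the substrate concentrations that the screen will use, as changing them may change inhibitor potency. Run iFSP1 against both verified stocks across 0.01–100 μM, stopping at its solubility limit.
2. Express background-subtracted rates as fractions of the vehicle rate. Obtain each IC50 and Hill slope h from fraction remaining = 1/[1 + ([I]/IC50)^h].
3. Retest the held batch at √(IC50 human × IC50 mouse), likely close to 2 μM. This is the deciding measurement. Mouse enzyme should remain around 85% active and human enzyme around 15%.
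4. If the paperwork requires 30 μM, provisionally allow 15–50% activity for mouse and no more than 10% for human. Do not assign species on that result alone.
5. Tighten the limits through independent runs with both stocks on the plate, making sure that the ranges stay apart. Use a complete curve or intact mass if the batch is ambiguous.
6. Calibrate the screen's positive control on each enzyme separately. Even CP1, described as species-independent, can be over tenfold more potent against mouse than human protein, which its binding affinities would not predict.

Begin screening as soon as the batch matches the mouse reference. The expected values come from a narrow evidence base and the provisional limits have not been validated, so local curves overrule them. Keep iFSP1 itself off the animal shortlist, since inhibiting the isolated mouse protein does not make it useful in rodents.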